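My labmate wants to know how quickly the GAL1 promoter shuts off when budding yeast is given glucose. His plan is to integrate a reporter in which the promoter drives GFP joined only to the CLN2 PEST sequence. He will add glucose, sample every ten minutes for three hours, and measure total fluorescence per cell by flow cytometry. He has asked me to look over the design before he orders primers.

Keep the degron, because it is what allows fluorescence to follow a falling promoter activity. Stable GFP disappears mainly by dilution as cells grow, so it would linger for hours after transcription stopped.

There is a setting in which I would object to this sequence. When it is put on N-terminally tagged GFP-LacI to reduce the background around a LacO array in budding yeast, the spots come out about 15-fold weaker than those of stable protein expressed at a similarly low background. There, the right choice is a weak promoter such as REV1 and no degron.

That penalty concerns how much fluorescence gathers at a DNA site. This reporter is free GFP, measured over the whole cell, and nothing has to bind anything. Changing the promoter would also remove the very thing he wants to study. He can follow the ordinary procedure.

1. Confirm single-copy integration in a few independent transformants, so that copy number does not confuse the comparison.
2. Grow them to early log phase in galactose, together with a strain lacking GFP. Check that the induced signal is comfortably above autofluorescence, since a short-lived reporter accumulates to a lower level.
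3. Take a starting sample and split each culture, adding glucose to one half and leaving the other in galactose.
4. Read each sample promptly, with fixed instrument settings and the same gate for single cells.
5. Subtract autofluorescence and divide by the starting value.
6. Estimate the reporter's half-life in a parallel culture treated with cycloheximide. Allow for that lifetime, along with mRNA decay, GFP maturation and growth, when interpreting the decline, because fluorescence lags behind transcription.

The reporter suits the question, and I have told him to order the primers as designed.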